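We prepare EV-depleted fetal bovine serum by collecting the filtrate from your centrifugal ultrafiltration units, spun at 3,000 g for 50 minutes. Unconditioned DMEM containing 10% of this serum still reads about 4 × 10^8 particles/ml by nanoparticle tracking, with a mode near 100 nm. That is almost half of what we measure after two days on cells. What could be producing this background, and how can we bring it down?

The likeliest source is serum material, mainly protein aggregates and lipoproteins, which nanoparticle tracking cannot distinguish from EVs. An intact 100 kDa membrane should retain 100 nm particles, so they are probably forming after filtration, bypassing the membrane or entering later.

Measure your diluent, DMEM alone, and medium made with fresh and stored filtrate, all at identical settings.

1. If counts rise with storage, suspect aggregates or calcium phosphate precipitates. Do any heat inactivation before ultrafiltration, avoid repeated thawing, and pass fresh medium through a 0.1 µm filter.
2. If fresh filtrate is high, lipoproteins and EVs may be leaking through. Compare individual units before pooling, discard outliers, and check the cutoff and the g limit for your rotor.
3. If PBS spun through a new unit is also high, the device is shedding. Rinse with two PBS spins before use.
4. If the diluent or DMEM is high, replace or filter it and clean the instrument chamber. Diluent background gets multiplied by your dilution factor.

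Should the background persist, collect in 1 to 2% depleted serum, or serum-free for 24 hours, checking viability. Either way, incubate cell-free medium alongside your cultures and process it identically, because particles can form at 37 °C without cells.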